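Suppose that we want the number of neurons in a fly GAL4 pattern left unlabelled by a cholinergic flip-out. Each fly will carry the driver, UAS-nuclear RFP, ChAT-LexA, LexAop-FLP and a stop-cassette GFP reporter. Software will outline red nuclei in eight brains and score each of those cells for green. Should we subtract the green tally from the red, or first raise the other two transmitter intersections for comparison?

Subtraction treats one population as lying inside another, and misleads when the subtracted count includes outsiders. Flip-out intersections can apparently label cells beyond the counted parent, so a remainder calculated between separate genotypes may be too small.

That error needs a route by which outside cells enter the tally. Here green is scored only in cells already identified as red, in the same brain, so there is none.

Go ahead and subtract, without the extra crosses. For each brain, take the double-labelled cells from the red total, and report the mean and spread of the eight remainders.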